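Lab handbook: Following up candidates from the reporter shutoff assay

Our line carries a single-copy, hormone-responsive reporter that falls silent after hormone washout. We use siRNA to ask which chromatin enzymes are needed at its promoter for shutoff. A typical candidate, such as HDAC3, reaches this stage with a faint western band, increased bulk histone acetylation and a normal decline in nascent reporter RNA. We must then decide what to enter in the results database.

1. Collect chromatin before washout and throughout shutoff, alongside protein and RNA. One promoter may need very little HDAC3, so the remainder could still supply it, perhaps late.

2. Set the times using identically transfected non-targeting cells, because transfection may shift recruitment. Confirm similar initial induction.

3. Perform ChIP-qPCR for HDAC3, a substrate mark such as H3K27ac, total H3 and IgG at the promoter and a distant locus. This is the decisive step, since bulk blots cannot show local depletion. Use the same antibodies throughout.

4. Subtract IgG from each percent-input value, then divide knockdown HDAC3 by control HDAC3 at each time. Omit ratios where the control approaches background, because they are unstable.

5. Normalize acetylation to H3, since nucleosome density can change. Late HDAC3 arrival with falling acetylation suggests surviving activity.

6. Enter "dispensable" only if shutoff is normal while occupancy stays near background and acetylation stays high. Otherwise enter "unchanged at the depletion achieved, requirement unresolved," and repeat these checks with a degron or inhibitor. No established knockdown percentage can replace them.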